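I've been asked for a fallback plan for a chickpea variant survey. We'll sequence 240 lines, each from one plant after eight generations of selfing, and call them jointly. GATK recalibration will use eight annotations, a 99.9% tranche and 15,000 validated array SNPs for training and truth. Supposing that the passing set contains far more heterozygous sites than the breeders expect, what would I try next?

Residual heterozygosity is the obvious suggestion, but eight generations of selfing should leave very little.

What bothers me is that our definition of a trustworthy observation rests on credentials earned in another assay. True examples can look awful in a new kind of data. Requiring a filter to keep them leaves it little basis for refusing errors that look equally awful.

An array SNP could be real while our reads at that position include strays from a duplicated region. Enough such markers would force the cutoff down and probably teach the model that mismapping is normal. False heterozygotes would pass, and we might wrongly question the lines' purity. I'm extrapolating from indirect tomato evidence, so this is only a lead.

My first move would be to examine the markers in our raw joint calls and count those with QD < 2, FS > 60, MQ < 40 or SOR > 3. If far more than fifteen fail, the tranche is necessarily retaining poor sites. Validated or not, those markers should come out of both training and truth. I'd recalibrate the raw callset with the survivors at 99.9%, see whether the excess heterozygosity falls, and try stricter tranches if noise remains.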